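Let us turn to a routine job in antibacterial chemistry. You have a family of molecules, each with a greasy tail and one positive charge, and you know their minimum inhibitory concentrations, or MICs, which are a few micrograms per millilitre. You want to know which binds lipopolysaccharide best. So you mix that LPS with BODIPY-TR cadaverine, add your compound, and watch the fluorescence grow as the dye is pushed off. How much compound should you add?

You probably need less than you think. Begin with an eighth, a quarter, a half and one times the MIC. Your instinct says that one charge binds weakly and needs a huge dose, but a quarter of the MIC may already give a sizeable signal. Go to about double the MIC, and that signal can start heading down. If one compound falls faster than another, your ranking can flip.

Why would it fall? We think the compound and LPS form micelles together, packing the freed dye so tightly that it quenches itself. The fall can begin below the compound's own critical micelle concentration, in perfectly clear wells, and a control without LPS can miss it entirely.

Now, that explanation is unproven and the evidence is narrow, so don't carry these doses over to polycationic peptides or compounds with high MICs. Check for yourself by running one compound to four times its MIC with LPS present. Find the peak, and don't mistake it for saturation. Report whatever lies beyond it, but compare your compounds on the way up, mole for mole.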